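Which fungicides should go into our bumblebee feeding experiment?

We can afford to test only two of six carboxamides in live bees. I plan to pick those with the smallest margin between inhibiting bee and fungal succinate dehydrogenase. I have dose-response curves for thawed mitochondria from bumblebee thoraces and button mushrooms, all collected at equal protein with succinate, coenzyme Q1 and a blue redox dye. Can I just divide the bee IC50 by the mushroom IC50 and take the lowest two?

Remeasure the IC50s as succinate:cytochrome c reductase, with no added quinone, before choosing. Coenzyme Q1 competes with carboxamides, and the bias can differ between organisms, so it need not cancel in your margins. Match uninhibited succinate dehydrogenase activity across samples, include cyanide and rotenone, and titrate malonate-sensitive cytochrome c reduction at 550 nm. Then substitute 20 mM glycerol-3-phosphate for succinate, which tests complex III on endogenous quinone too. Unless that IC50 is much higher, flag the compound as possibly acting at both complexes. Use the new ratios only to prioritize, since toxicity also reflects uptake and metabolism.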